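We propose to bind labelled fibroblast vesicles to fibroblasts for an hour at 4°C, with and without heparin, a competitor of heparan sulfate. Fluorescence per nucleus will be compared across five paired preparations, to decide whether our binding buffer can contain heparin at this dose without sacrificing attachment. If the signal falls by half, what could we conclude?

Review. Unequal cell numbers are the obvious concern, but normalising to nuclei deals with them.

A single-blocker comparison also raises the possibility of side actions, which mislead when the whole effect is attributed to one target. Heparin may have such actions, since heparan sulfate can actually hinder these vesicles, and digesting it can raise binding twofold or more. The literature is divided, so anyone assigning it a role should check by digestion, with room to detect a several-fold gain.

You assign it no role, however. Your decision concerns heparin itself, and attachment lost through clumping or any other route is still lost. Run the comparison as written. If the halving is consistent, conclude that this dose reduces attachment, and leave heparin out of the buffer.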